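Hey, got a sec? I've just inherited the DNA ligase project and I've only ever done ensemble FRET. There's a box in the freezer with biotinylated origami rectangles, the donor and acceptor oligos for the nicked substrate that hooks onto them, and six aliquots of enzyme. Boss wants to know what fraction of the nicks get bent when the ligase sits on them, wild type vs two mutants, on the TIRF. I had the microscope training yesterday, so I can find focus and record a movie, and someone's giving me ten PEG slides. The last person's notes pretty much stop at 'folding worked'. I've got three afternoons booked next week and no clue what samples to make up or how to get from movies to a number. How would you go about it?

I'd get one FRET value per molecule and count how many shift when ligase is added. First check that the nick can't be sealed (usually a dideoxy 3′ end), or wild type will erase your substrate.

1. Beforehand, anneal the oligos, attach them to the origami at about fivefold excess and check on a gel. Make an unnicked control too, and find out which enzymes those six aliquots contain.

2. On afternoon one, skip enzyme. Add 0.2 mg/mL NeutrAvidin, rinse, then add 20 to 50 pM origami. Image in buffer with about 10 mM magnesium, Trolox and oxygen scavenger, using 100 ms frames for a minute. Record beads for channel alignment.

3. On afternoon two, titrate wild type at 0, 1, 10, 100 and 300 nM with its cofactor, looking for a plateau.

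4. On afternoon three, compare all three proteins at that concentration, with ten fields each, plus no-enzyme and unnicked controls.

5. Extract traces in iSMS or SPARTAN, keeping those with one donor and one acceptor. After background and leakage correction, divide acceptor by total intensity over the first ten frames. Report the shifted fraction, minus the no-enzyme value, with variation between slides.

That number only means "bent when bound" at saturation, so retest any low mutant at triple the concentration. Making several channels per slide will leave you spares.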